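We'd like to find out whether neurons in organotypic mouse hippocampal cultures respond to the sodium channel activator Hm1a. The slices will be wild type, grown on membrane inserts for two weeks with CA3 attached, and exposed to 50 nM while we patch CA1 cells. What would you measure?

Decide first where your test signal will enter. If it arrives beyond an amplifier, turning that amplifier up may make little difference to the reading. Dendrites are probably the relevant amplifier here, and current injected at the soma would largely miss their contribution.

In acute juvenile slices, firing rates during long steps can fail to reveal Hm1a, although single-shock spike probability increases in both oriens interneurons and pyramidal cells with inhibition intact. Cultures rewire, so I can only suspect that steps would give you the same false negative.

To find out, measure synaptically evoked firing and step firing in the same cells, treating the former as primary. Stimulate the Schaffer collaterals without blockers, aiming for four to six spikes from ten shocks at 1 Hz. Maintain that strength during drug application, and run vehicle cultures on the same clock. If the effect carries over, probability should rise more in drug than in vehicle, so look for it in both cell types.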